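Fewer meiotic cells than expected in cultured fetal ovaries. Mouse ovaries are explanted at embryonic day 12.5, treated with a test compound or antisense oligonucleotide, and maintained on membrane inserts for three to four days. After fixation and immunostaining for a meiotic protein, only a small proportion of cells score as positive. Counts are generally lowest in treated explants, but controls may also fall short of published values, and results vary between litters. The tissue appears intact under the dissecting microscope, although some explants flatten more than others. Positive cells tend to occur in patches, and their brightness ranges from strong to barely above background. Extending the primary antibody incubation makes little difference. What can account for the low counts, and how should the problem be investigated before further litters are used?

The best bet is that meiotic entry is delayed in culture and is being sampled unevenly. Entry spreads from anterior to posterior from about E13.5, so patches of varying brightness are expected. The extra drop with treatment could be specific or toxic.

The causes worth considering, likeliest first, are these:

1. Staging and sampling differ. Half a day matters, and cultures lag behind development in vivo. Stage embryos by limb morphology or tail somites, use one ovary as the control for its partner, and count along the whole length, as a fraction of germ cells.
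2. Germ cells are being lost, which an intact-looking explant will not reveal. If so, lower the dose, keep DMSO at or below 0.1%, and include vehicle and scrambled oligonucleotide controls.
3. Culture conditions support entry poorly. Leave the mesonephros attached, use one serum lot, change medium daily, and keep only a thin film over the tissue. Retinoid supply may be limiting, particularly without serum.
4. Detection is incomplete. Longer incubation will not cure overfixation or poor permeabilisation, and thicker explants suffer most. Use sections with antigen retrieval. Marker timing also matters, since STRA8 is transient and SYCP1 appears relatively late.

Start with tissue already fixed. Section control and treated explants and stain for DDX4 or TRA98 with SYCP3, adding STRA8 and cleaved PARP on adjacent sections. Include an E15.5 or E16.5 ovary if one can be borrowed, and score blind.

Weak staining in that reference ovary indicates a detection problem. Few germ cells indicate loss. Plentiful germ cells with STRA8 but no SYCP3 threads suggest delay, whereas absence of both suggests failed induction.

If that leaves doubt, use one litter to compare untreated ovaries with partners given 1 µM retinoic acid, fixing pairs at two and four days. Rescue points to inadequate induction. Should controls remain poor, E13.5 explants are more dependable, although they mainly test progression. Resume treatments once controls are consistent, using at least three litters.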